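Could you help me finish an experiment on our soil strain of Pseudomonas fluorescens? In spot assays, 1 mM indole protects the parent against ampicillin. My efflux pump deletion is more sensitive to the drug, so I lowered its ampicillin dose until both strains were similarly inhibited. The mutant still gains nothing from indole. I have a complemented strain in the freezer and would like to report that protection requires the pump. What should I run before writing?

Your priority is to vary the indole. Deleting the pump may have moved the protective concentration, and adjusting ampicillin alone cannot exclude that. Efflux mutants can need less indole than their parent, while some other sensitive mutants need more. This evidence is qualitative and largely from P. aeruginosa with ampicillin, so search both ways in your strain.

1. Keep your matched ampicillin doses, provided they sharply reduce growth without indole. Find an equivalent dose for the complemented strain.

2. Prepare 0, 0.1, 0.25, 0.5 and 1 mM indole plates, each with and without that strain's ampicillin dose. This makes ten plates per strain. Keep the solvent constant.

3. Spot serial dilutions from independent cultures. Box each indole concentration separately, since vapour can protect neighbouring plates. Read everything at 24 hours, keeping the time fixed because cells can consume small doses within hours.

4. Calculate P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)], where N is the viable count at ampicillin dose a and indole dose i. Enter empty spots as detection limits, and mark doses where indole itself harms growth.

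5. If the mutant still shows nothing, add 0.05 mM and, if tolerated, 2 mM indole. Try slightly higher and lower ampicillin doses too.

6. Regrow any isolated or irregular survivors without either compound and retest them. Those that still grow on ampicillin alone are stably resistant and should not be scored as protected.

7. Plot protection against indole for all three strains. Reproducible protection anywhere on the mutant's curve means the pump is not strictly required. A displaced peak suggests that it affects the effective dose, and a reduced peak suggests that it contributes.

Claim a requirement within the tested range only if the curve stays flat across tolerated doses and complementation restores protection. For now, you can write that protection was not detected at 1 mM.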